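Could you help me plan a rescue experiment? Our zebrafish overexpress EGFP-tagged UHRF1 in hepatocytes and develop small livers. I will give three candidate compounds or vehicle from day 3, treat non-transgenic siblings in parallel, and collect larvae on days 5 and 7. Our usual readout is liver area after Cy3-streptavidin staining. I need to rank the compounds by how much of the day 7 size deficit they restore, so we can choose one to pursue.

Most people would trace all the red outlines and rank the compounds from those. That could select the wrong compound. Streptavidin detects endogenous biotin, and UHRF1-overexpressing livers lose this staining between days 5 and 7 while sibling livers retain it. Your vehicle deficit would be inflated, and a compound that merely preserved staining would seem to restore growth. Discarding unstained larvae might leave you without transgenic controls.

Base the ranking on EGFP, as follows.

1. Process all groups together. Use 4% paraformaldehyde overnight, dehydrate into methanol, store overnight at 4°C, and rehydrate. After 90 minutes in 3% BSA, incubate in 1:500 Cy3-streptavidin overnight at 4°C.
2. Protect EGFP by skipping peroxide. Confirm that it survives fixation and methanol, and use anti-GFP if needed.
3. Capture both channels from the left on both days. Look for green liver without red signal, using siblings as your staining control.
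4. Outline day 5 transgenic left lobes separately in each color, leaving out yolk and gut. Calculate d = ln(EGFP area / Cy3 area) per larva. Exponentiate the mean and its confidence limits. The interval should stay close to one compared with the rescue you hope to detect, and d should not depend on size.
5. If that holds, use EGFP for every transgenic arm and Cy3 for siblings. If it fails, measure sections or cross an independent liver reporter into both genotypes.
6. From mean projected left-lobe areas, calculate rescue = (treated transgenic − vehicle transgenic) / (vehicle sibling − vehicle transgenic). Rank with confidence intervals, and inspect treated siblings for general growth effects.

State which label each group used, and score retained staining as its own outcome. The substitution has support from just one model at day 5, so examine some day 7 livers anatomically for tissue that has dedifferentiated or silenced EGFP.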